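An RNA chemist would naturally assume that a retrieval tag simply retrieves. Build one into a small molecule, use light to fasten the molecule to its RNA partners, and collect the catch. Yet so much unrelated RNA can come along that the true partner is obscured, probably because the tag or its linker is slightly sticky.

Whatever we attach to a molecule becomes part of its chemistry.

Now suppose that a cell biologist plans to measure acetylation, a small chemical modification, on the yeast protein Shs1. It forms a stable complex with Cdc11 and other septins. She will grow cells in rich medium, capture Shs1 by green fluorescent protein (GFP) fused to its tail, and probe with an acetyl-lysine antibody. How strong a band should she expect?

Her GFP is also a retrieval tag, fixed to the very thing under study. The RNA example warns of interference but cannot say what kind. For Shs1 the answer is known, though unexplained: she should expect a faint band, inviting the mistaken conclusion that the natural protein is barely acetylated.

GFP on the tail suppresses detectable Shs1 acetylation, and even a tiny epitope tag apparently does so. She should move GFP to Cdc11 and let untagged Shs1 come along with it. A 7.5% gel will separate Shs1 from its similarly sized neighbour Cdc3, allowing her to read the native band.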